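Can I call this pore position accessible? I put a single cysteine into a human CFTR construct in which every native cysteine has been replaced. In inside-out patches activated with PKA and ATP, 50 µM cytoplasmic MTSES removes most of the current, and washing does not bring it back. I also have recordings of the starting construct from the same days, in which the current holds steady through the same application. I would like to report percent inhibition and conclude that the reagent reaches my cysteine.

Yes, the usual reading is right for your experiment.

It would be unsafe in a background such as C832A-CFTR, which keeps other native cysteines and responds to these reagents by itself. There, 50 µM cytoplasmic MTSES can cause strong, irreversible inhibition with no engineered site at all. MTSET raises that background's current two- to threefold with or without PKA, so even a lasting tripling says nothing about an added cysteine. Responsive regulatory-domain sites rise more like ten- to twentyfold before PKA. The evidence for this is limited and results differ among labs, so everyone should check their own parent construct.

Your parent has no cysteines, and you have already seen it tolerate the same exposure. The inhibition therefore depends on the cysteine you introduced, and you can analyze it normally.

1. Subtract leak from each recording, since leak left in the signal makes inhibition look smaller.
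2. Measure the steady activated current just before adding MTSES. Confirm that it was not already running down.
3. Make sure the response reached a plateau before the reagent was removed.
4. Measure the current after washout, at the same voltage and in the same activating solution. Reversible block should have cleared by then.
5. Calculate percent inhibition for each patch as 100 × [1 − I(after washout)/I(before MTSES)].
6. Report the mean, its uncertainty and the number of patches, and show your existing parent recordings alongside them.

You need no background correction or change of reagent. State that the position is accessible to MTSES applied from the cytoplasmic side under your recording conditions. Keep the mechanistic claim modest, because a fall in macroscopic current does not by itself tell you whether the adduct obstructs the pore or makes the channel open less often.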